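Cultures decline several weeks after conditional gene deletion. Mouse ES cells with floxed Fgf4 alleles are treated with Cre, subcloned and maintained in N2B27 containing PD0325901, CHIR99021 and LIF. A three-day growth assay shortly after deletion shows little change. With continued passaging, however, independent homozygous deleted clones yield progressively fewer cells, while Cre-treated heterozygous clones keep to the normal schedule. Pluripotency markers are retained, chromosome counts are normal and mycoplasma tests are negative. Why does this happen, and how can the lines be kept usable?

The likeliest explanation is that Fgf4-null cells can proliferate poorly in long-term serum-free 2i/LIF, even though MEK is already inhibited. The mechanism is unknown, but losing FGF4 may remove residual ERK activity or MEK-independent signals such as PI3K/AKT. A deficit that develops over passages would escape a three-day assay. Independent clones and healthy Cre-treated heterozygotes argue against clonal accidents or Cre toxicity.

For maintenance, grow the nulls on fibronectin in 2i/LIF with 10% fetal bovine serum, keeping the usual 1 µM PD0325901, 3 µM CHIR99021 and 10 ng/ml LIF. Remove serum at least a day before experiments, since its signals can obscure the cells' own. Recovery may be partial, so set splits from counts, going no thinner than 1:4 if cells expand fourfold per passage. Serum/LIF, on feeders if necessary, is the fallback. Keep controls in the same medium. Late cultures may not recover fully, so return to early vials or repeat the deletion with serum present, bank promptly and work within a fixed passage window.

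To check this in your lines, split an early-passage null clone into 2i/LIF with and without serum. To probe the cause, add serum-free arms with 0.3 µM and no PD0325901, keeping CHIR99021 and LIF constant, and one in full 2i/LIF with 25 ng/ml FGF4 and 1 µg/ml heparin. Run a heterozygote alongside, replate equal numbers for several weeks, and record cumulative doublings and phospho-ERK.

Recovery with less inhibitor supports excessive ERK suppression, while recovery only with FGF4 suggests that another branch is limiting. Confirm lasting rescue before relying on either in place of serum.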